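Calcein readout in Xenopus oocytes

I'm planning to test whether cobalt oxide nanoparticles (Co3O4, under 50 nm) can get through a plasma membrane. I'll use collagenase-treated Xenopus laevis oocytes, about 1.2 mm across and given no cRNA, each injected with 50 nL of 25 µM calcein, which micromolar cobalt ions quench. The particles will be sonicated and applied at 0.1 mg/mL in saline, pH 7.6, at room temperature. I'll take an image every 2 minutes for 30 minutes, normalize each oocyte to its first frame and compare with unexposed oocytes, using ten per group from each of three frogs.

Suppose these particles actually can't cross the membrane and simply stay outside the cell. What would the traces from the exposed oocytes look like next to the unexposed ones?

A 1.2 mm oocyte holds about 0.9 µL and receives 1.25 pmol of calcein, giving roughly 1.4 µM. A 10% quench therefore needs at least about 0.1 pmol of cobalt, and realistically more, because cytoplasmic thiols, nucleotides and proteins compete for it.

Dissolved cobalt could supply this without any particle entering. The suspension contains about 1.2 mM total cobalt, but Co3O4 is very poorly soluble at pH 7.6. A rough allowance of 0.1% dissolution gives about 1 µM in the bath. That is ample in total, so the limit is entry rate. Delivering 0.1 pmol in 30 minutes would mean clearing 100 nL of bath, about a tenth of the cell volume, before allowing for buffering. That is a lot for oocytes with no expressed metal transporter and little native uptake, especially without an inward proton gradient. Ion entry should contribute little, which particle-free supernatant would confirm.

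The dark particles could also absorb light. Steady attenuation cancels on normalization, provided the first frame is taken in the suspension. Individual 50 nm particles settle only tens of micrometres in 30 minutes. Aggregates formed in saline fall faster, but mainly redistribute material already in the light path, so any drift should be modest. Bleaching over 16 frames and dye leakage affect both groups alike.

The exposed traces should essentially overlap the unexposed ones, both staying near 1.0 or drifting slightly downward together, with no appreciable extra quenching at 30 minutes.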